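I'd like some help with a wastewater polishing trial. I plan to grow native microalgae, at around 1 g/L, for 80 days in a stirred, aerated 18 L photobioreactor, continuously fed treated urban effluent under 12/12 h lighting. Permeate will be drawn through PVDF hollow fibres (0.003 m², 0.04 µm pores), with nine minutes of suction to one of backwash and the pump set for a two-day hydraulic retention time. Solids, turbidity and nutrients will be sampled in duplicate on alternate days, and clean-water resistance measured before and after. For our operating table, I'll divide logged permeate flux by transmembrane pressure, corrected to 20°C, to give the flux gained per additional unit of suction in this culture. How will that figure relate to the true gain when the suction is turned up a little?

Dividing flux by transmembrane pressure gives the gain per extra unit of suction only when flux is proportional to pressure. That holds for clean water, where resistance is constant, and approximately for suspensions filtered gently enough that little deposits. Algae and their extracellular polymers instead form a compressible cake, whose resistance rises with suction. The question is whether this reactor runs gently enough to avoid that.

A two-day retention time requires 9 L/day, or 0.375 L/h. Through 0.003 m², that is a net flux of 125 L/m²/h, and at least 139 L/m²/h during suction, before replacing any backwash water. Sustainable fluxes for submerged fibres in algal cultures near 1 g/L are roughly 10 to 50 L/m²/h. The demand is thus several times higher, and a cake should build within each cycle. Aeration and backwashing will remove some, but are unlikely to close that gap over 80 days.

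Under these conditions, extra suction largely compresses and thickens the deposit. If the cake dominates and its resistance scales with pressure to the power s, the incremental gain is about (1 − s) times flux divided by pressure. For a rough compressibility of 0.5 to 0.9, this is only a half to a tenth of the tabulated ratio, and further deposition lowers it again. Temperature correction and clean-water tests do not capture this response.

The planned figure will therefore overstate the true gain, probably severalfold, and the sustained gain may be close to zero. It should be labelled as apparent permeability at the stated operating point. The true gain needs small upward and downward pump steps in the culture, each held over several backwash cycles, dividing the change in measured flux by the change in pressure. The pump may also fail to deliver the intended retention time; roughly 0.015 to 0.02 m² of membrane would bring net flux to a more workable 19 to 25 L/m²/h.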